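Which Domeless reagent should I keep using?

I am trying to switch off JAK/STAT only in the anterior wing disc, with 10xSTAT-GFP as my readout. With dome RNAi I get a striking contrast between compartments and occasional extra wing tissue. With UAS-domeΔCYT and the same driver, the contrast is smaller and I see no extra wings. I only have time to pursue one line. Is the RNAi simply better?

Best answer: For an effect confined to the anterior, keep domeΔCYT.

Signalling through Dome normally restricts upd expression. When you deplete the receptor, anterior cells make more Upd ligand, and it reaches posterior cells whose receptors are intact. Your striking contrast therefore probably combines a dim anterior with an abnormally bright posterior. That activation can reduce mirror and induce wing tissue, so extra wings are no proof of a cleaner block. Switching to stat92E RNAi would bring the same problem.

DomeΔCYT binds Upd without transmitting a signal, which keeps the ligand away from the neighbours. It may also be a milder inhibitor, but contrast alone cannot tell you that.

To separate the two effects, mount driver-only discs and use the same microscope settings throughout. Divide each half's background-corrected GFP by the value for the same half in those controls. The anterior value measures your block, and the posterior value measures spillover. Expect the posterior to be near one with the trap and higher with RNAi, although there is no established fold increase.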